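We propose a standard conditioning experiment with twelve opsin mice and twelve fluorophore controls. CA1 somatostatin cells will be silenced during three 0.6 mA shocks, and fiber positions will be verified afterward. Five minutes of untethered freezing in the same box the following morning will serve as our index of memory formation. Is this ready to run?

Your design imposes something while the animal learns and removes it before the animal is asked to remember. Whatever accompanies encoding may turn into a necessary retrieval cue. In this case, principal cells released from inhibition probably join the memory, and the box may be unable to recruit them next morning. Your index would then overstate the loss.

Please add a test first, since fear acquired under somatostatin silencing can reappear when the silencing is repeated. Not every lab finds this, so check directly. Ahead of the untethered session, connect the mice and give two minutes off, three on and two off, using training light settings and no shocks. Run this in the training box and a clearly different one, with order counterbalanced. Add opsin mice shocked without light. If only the mice silenced during shocks show a reversible rise, in either box, report poor natural retrieval of a memory that did form.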